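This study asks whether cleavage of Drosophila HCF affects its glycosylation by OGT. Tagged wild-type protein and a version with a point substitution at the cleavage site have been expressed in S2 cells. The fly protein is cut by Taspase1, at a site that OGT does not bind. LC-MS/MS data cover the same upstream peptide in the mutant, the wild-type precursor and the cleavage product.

The point mutant will serve as the uncleavable control. Such mutants can mislead when one enzyme both cuts and modifies, because it may become trapped at the uncleavable site, and then docking mutants and deletions are needed. Here a separate protease cuts, and OGT does not bind the site, so that concern does not apply. We will confirm loss of cleavage by immunoblot, divide each glycoform's signal by the peptide's total including its unmodified form, and compare mutant, precursor and product against the variation among replicates.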